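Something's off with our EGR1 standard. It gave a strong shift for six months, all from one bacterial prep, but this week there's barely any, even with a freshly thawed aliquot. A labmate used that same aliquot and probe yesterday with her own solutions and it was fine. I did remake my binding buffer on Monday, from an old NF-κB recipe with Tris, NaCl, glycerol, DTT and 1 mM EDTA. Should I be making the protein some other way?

No, keep making it the same way. Your labmate's result shows that the protein and probe are fine, and the likely culprit is the 1 mM EDTA in your new buffer. EGR1 binds DNA through three zinc fingers, which unfold when EDTA strips out their zinc. NF-κB doesn't need zinc to bind, so that recipe works well for its original purpose.

Remake the buffer without EDTA. A good starting point is 10 mM Tris at pH 7.5, 50 mM NaCl, 5% glycerol, 1 mM fresh DTT and 20 to 50 µM zinc chloride or sulfate, plus your usual carrier and competitor. Add the zinc from a separate stock just before use, as it can precipitate during storage. Adding that much to Monday's buffer won't help, because the EDTA is in large excess.

You can confirm it on one gel. Using the same aliquot and probe, run Monday's buffer, the new buffer, the new buffer plus 1 mM EDTA, and your labmate's buffer, alongside free probe. Give the protein about 15 minutes in each before adding probe, then another 20 to 30 minutes at room temperature. If the shift returns in the new buffer and disappears with EDTA, you have your answer.

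If only her buffer works, check your pH and salt, particularly any dilution from a concentrated stock, and replace the DTT, since oxidized fingers also stop binding. If even hers fails in your hands, compare your competitor DNA, gel and running buffer with hers, and borrow her whole set while you swap them back one at a time. There's no need to change the gel system otherwise, as it has worked for six months.

Throw out any working dilutions of protein made in Monday's buffer, because adding zinc back doesn't always restore full activity. Your frozen stocks never saw it and should be fine.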